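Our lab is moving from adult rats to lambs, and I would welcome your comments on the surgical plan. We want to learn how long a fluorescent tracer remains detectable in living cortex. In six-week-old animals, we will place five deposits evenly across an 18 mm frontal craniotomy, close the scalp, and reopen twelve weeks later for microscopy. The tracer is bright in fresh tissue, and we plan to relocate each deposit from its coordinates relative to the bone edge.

Twelve weeks of skull growth separate your injections from your images, yet your only landmark is bone. A growing skull can remodel until the opening frames different cortex, and a covered deposit would look like faded tracer. In young Yucatan minipigs with openings over the rostral gyrus, lateral cortex tends to disappear under bone while medial cortex stays visible. That evidence is qualitative, and lambs may differ in both direction and extent.

Use your first animals to find out. Map medial, central and lateral deposits against the cortical vessels, and measure their distances from the rim at both surgeries. Protect the surface from adhesions with a transparent silicone disk tucked under the dura and glued to it, and line the hole with a separate rigid ring.

At reopening, navigate by the vessels. Follow them toward any missing deposit, extend the opening there, resecure the disk, and check fluorescence before recording tracer loss. In later lambs, group the deposits in whichever region stayed exposed, away from the sagittal sinus and its veins.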